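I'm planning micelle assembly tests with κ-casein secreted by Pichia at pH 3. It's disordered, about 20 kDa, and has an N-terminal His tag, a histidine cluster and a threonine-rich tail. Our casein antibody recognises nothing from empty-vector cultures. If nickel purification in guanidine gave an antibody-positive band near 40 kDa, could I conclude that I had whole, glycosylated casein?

Most people would worry about a host contaminant, but your antibody's specificity answers that. What remains is that several forms of your own protein could give this signal, and indistinguishable forms usually receive the expected name. Plant geneticists meet this when a related locus yields a PCR band of just the right size, so they score an intact allele that isn't there.

Your impostor would be a protease fragment slowed by O-linked mannose. You might then blame poor assembly on recombinant casein when much of the chain was missing.

So you couldn't conclude that yet. Truncated casein can run at twice the intact mass, and can be recovered on nickel without its tag, probably through its own histidines. Add an anti-tag blot, obtain the band's start by Edman sequencing, and examine the other end using a C-terminally tagged construct. Meanwhile, call it "casein-reactive, apparently 40 kDa, possibly truncated".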